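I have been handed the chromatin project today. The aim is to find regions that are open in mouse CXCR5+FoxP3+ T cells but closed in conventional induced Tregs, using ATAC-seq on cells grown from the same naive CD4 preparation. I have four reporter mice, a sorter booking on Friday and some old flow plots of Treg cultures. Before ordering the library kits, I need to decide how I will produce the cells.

The standard move would be Treg induction followed by IL-6, IL-21 and anti-IL-2, but that strips FoxP3 from culture-induced cells. With a lingering reporter, I might even sequence former Tregs unknowingly. Tregs straight from immunised mice would hold their FoxP3 in IL-6/IL-21, but mine will not have that history.

I do not actually need a CXCR5 stimulus beyond TGF-β, provided it is there at activation. A day's delay would give me almost entirely FoxP3 without CXCR5.

So on Monday evening I will seed flat-bottom 96-well plates, coated with 2 µg/mL each of anti-CD3 and anti-CD28, at 4×10⁴ cells per 200 µL complete RPMI. I will start with 5 ng/mL TGF-β plus anti-IFN-γ and anti-IL-4 at 10 µg/mL each. Their own IL-2 should maintain FoxP3 while allowing CXCR5, so I will neither block nor supplement it. Only the comparator gets IL-2.

Friday morning is day 3.5, when I expect upwards of 40% double-positives. With just one lab's experience behind that number, I will use this run as a pilot and stain for FoxP3 protein before making libraries.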